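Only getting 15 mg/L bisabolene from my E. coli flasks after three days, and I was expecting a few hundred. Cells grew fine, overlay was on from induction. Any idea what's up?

My best bet is too little active bisabolene synthase, which is often the bottleneck, especially as a plant gene. I'm assuming you have a mevalonate pathway plasmid; without one, 15 mg/L is unsurprising and adding it is the fix.

First check the calculation, since it costs nothing. With a 10% overlay, 15 mg/L of culture means 150 mg/L in the solvent. Include any GC dilution, and check your standard, because commercial bisabolene is a mixture and only partly the isomer you want.

If the number holds, these are the likely causes:

- The synthase is scarce or insoluble. Compare soluble and pellet fractions on a gel, then try 20 to 25 °C with 0.05 to 0.1 mM IPTG and a codon-optimised gene.
- Precursor supply is weak. Glucose represses lac-type promoters, so try buffered TB with 1 to 2% glycerol, filling flasks to a fifth at most.
- Nonproducers have taken over, which can look like healthy growth. Plate the final culture with and without antibiotics, use fresh transformants, and replace ampicillin with carbenicillin.

For the quickest split, run three fresh colonies with and without 10 mM mevalonate. A rise only with feeding implicates the upper pathway, recovery in both suggests instability, and no change points downstream. In that case, add a second synthase copy or a stronger promoter. Even on a high-copy plasmid, trc can make too little enzyme, so try the synthase alone under T7 in a DE3 host. The gain may be small for a plant enzyme, so compare both promoters in that host.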